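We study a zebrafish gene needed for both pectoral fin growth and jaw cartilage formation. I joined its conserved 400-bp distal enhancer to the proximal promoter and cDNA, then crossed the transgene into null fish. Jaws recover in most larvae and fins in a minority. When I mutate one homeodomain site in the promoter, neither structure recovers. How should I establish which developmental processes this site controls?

A double loss can arise because both processes need the site, or because a closely trimmed enhancer leaves no capacity to spare. Your weak fin rescue makes the second explanation plausible. Compare your enhancer with a fragment carrying several kilobases of native flanks, scoring the fraction of transgenic nulls rescued for each structure separately. Retest the mutation with the longer fragment, and build further mutants on whichever comes closest to wild type for both structures. If fins now develop, they can form without the site. This precaution rests on narrow evidence from plants, so let your comparison decide the length.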